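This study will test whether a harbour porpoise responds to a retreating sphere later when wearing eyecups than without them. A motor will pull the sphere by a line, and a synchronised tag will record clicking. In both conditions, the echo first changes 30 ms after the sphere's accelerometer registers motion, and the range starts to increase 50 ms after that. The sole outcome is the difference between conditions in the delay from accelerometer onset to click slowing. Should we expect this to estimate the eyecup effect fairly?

A pulled target has to accelerate before it outruns its pursuer, so accelerometer onset, first echo change and range reversal need not coincide. With a sphere on a thin, slack line, the first can lead the last by about 100 ms. This can distort an absolute latency, and it can distort a comparison if the gaps differ between conditions.

Here the gaps between all three events match. Moving time zero to the first echo change would shorten both latencies by 30 ms, and moving it to the reversal would shorten both by 80 ms. Either shift cancels on subtraction, so we expect the same eyecup effect whichever event starts the clock.

We will identify click slowing by the same criterion in each condition and subtract the latency without eyecups from the latency with them. A positive difference will indicate a later response with the eyes covered. We will use accelerometer onset as planned and report the difference with its uncertainty.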